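When does a before-and-after ratio fail to cancel the optics? Raman microscopy uses scattered laser light to follow liquid crystal molecules turning in an electric field. But the field also changes how the sample bends light, distorting the focus, so off/on ratios can exaggerate differences between depths. Ratios remove only what the intervention leaves constant.

**Worked case**

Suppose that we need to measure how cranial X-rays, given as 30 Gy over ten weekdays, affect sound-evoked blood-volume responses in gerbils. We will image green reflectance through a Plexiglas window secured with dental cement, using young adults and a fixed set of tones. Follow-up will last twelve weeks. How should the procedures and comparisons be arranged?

Here too, the intervention could reach the light path and leave its own mark on the data. Radiation takes the place of the field, and an implanted window that of the distorted optics. In mice, such windows can lose optical quality under this regimen, although the effect is unquantified and unexplained. If gerbil windows do likewise, washed-out responses would suggest vascular damage, and unexposed sham windows would give no warning.

The spectroscopist can divide by an internal reference signal. No correction is established for these windows, and a pretreatment baseline would require showing that irradiation leaves them optically equivalent to shams in living gerbils for all twelve weeks.

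Therefore irradiate first and implant afterwards, using a separate unirradiated cohort as the reference. Randomise age-matched animals, allow a tentative 7–14 days after the last fraction for scalp and weight to recover, then implant and image both groups in parallel.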